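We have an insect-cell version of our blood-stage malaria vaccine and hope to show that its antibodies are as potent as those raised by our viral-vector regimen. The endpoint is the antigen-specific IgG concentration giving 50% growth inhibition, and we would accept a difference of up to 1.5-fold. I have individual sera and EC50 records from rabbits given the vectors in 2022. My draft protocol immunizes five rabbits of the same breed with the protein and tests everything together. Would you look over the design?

Rabbit cohorts given an identical vaccine can differ two- to threefold in potency per microgram of specific IgG. That exceeds your margin, and testing old sera alongside cannot remove it. The evidence is narrow and the cause unknown, but matching breed is not a proven safeguard.

Randomize one batch among the protein, the original vector regimen and negative controls. Immunize them concurrently at one facility, with equal intervals from final dose to bleed.

Estimate s, the between-animal standard deviation of log EC50, from your records. Choose n per group so that t × s × √(2/n) is well below log 1.5, where t is Student's critical value.

Quantify specific IgG together against one tag-free antigen, balance groups across plates, and fit a four-parameter logistic curve per rabbit. Claim equivalence only if the confidence interval for the concurrent geometric mean EC50 ratio lies between 1/1.5 and 1.5.

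Keep the 2022 sera as a separate group. Departure from their records suggests drift or storage damage. If they match, departure from the fresh vector group suggests a cohort or lot effect.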